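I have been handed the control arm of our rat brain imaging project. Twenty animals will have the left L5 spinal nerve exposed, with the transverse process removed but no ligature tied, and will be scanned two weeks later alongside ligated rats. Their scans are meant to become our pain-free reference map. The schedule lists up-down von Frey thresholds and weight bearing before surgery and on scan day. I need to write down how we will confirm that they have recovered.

Both scheduled tests could look normal while the left paw still overreacts to painful forces. Threshold testing only asks when withdrawal begins, so hyperalgesia could slip into our reference map.

I need response intensity, and I need age-matched naive rats tested on the same days. On both hind paws I will apply ascending filaments from 0.008 to 100 g, five times each, at least five seconds apart. I will score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting.

For each session I will integrate max(mean score − 1.2, 0) over force, from the force where that paw reached 1.2 before surgery up to 100 g. Then I will compare the change in area between shams and naives. I can write "recovered" only if the confidence interval excludes a meaningful excess, judged from naive retest variability. Otherwise these scans are surgical controls.

Labs disagree about lingering sham hyperalgesia, so our own curves must settle it.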